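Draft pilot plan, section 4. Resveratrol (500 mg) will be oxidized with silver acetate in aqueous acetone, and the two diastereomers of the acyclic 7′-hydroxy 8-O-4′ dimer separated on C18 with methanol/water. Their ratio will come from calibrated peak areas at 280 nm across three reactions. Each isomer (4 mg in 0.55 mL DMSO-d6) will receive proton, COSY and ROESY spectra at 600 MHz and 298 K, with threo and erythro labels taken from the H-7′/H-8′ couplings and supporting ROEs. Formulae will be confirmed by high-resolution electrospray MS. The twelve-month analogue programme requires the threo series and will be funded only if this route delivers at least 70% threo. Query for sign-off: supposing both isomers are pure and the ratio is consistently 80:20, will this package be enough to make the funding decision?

An 80:20 ratio means either 80% threo, which passes, or 20% threo, which fails, so the decision depends on both the ratio and the labels. The ratio looks secure. Calibration deals with unequal absorbance at 280 nm, purity makes that calibration credible, and three consistent reactions leave a comfortable margin over 70%. Four milligrams is ample at 600 MHz. Accurate mass will confirm the formulae, although it cannot distinguish diastereomers.

The labels therefore rest on the H-7′/H-8′ coupling. The familiar rule for 8-O-4′ compounds, typically about 7 to 8 Hz for threo and 3 to 5 Hz for erythro, works because a hydrogen bond between the hydroxyl and the ether oxygen favours particular rotamers in solvents such as chloroform. DMSO competes strongly for that hydroxyl. The rotamer populations can then shift and the averaged couplings converge, so there is a substantial risk of two similar values whose order is not diagnostic.

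Having both isomers helps only if their difference can be interpreted. The ROEs do not supply an independent answer, because they are averaged over the same uncertain rotamers about a freely turning bond. Changing to CDCl3 would be the cheap remedy, but a dimer with several free phenols is unlikely to dissolve well in it. Methylating those phenols should solve that while leaving both stereocentres and the 7′-hydroxyl intact.

The package should not be signed off as sufficient. Confidence in that judgement is high, although the major isomer may well prove to be threo. Amend section 4 to methylate the phenols of each isomer under mild conditions and compare their couplings in dry CDCl3. If the values do not fall clearly into the two expected ranges, require a crystal structure of a derivative of either isomer. Release the funding only once the 80% component has been identified as threo in this way.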